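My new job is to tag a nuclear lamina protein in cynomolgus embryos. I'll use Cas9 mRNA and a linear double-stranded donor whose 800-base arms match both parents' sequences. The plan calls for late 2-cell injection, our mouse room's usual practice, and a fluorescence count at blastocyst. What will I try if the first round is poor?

Mismatched arms would be the standard suspect in outbred animals, but mine match both parents. What nobody has fitted to these animals is the timing. A schedule tuned in one species relies on cell states that another may reach at a different point, or never. So a poor round could reflect our mouse habits, and I'd be wrong to write off the tag.

My instinct is to go later, since monkeys activate their genome later and four cells offer four chances. But extra chances only help if success per cell holds up, and I can't reason my way to that. What is known, though on little evidence and without an explanation, is that cynomolgus knock-in declines with stage: highest in zygotes, much lower at two cells, lowest at four.

Then I should go earlier, without wasting a round first. I'll check from six hours after sperm injection and inject 1–3 pl when both pronuclei are visible. My next lever is transient POLQ knockdown, to hold back the rival repair pathway: CasRx mRNA at 100 ng/µl, plus four guides at 50 ng/µl apiece. I'll split at least three collections between those and control guides, and verify knockdown by quantitative RT-PCR.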